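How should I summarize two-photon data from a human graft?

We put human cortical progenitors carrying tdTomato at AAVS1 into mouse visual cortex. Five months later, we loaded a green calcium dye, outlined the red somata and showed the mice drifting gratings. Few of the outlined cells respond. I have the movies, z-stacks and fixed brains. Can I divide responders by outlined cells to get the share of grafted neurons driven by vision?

Count how many human neurons are visibly red before you use that denominator. Reporters can shut down as progenitors become neurons, even at AAVS1. If this accompanies maturation, your outlines omit the cells most likely to respond. The evidence is qualitative and from few animals, so check your own brains.

Stain for human nuclear antigen, NeuN and DCX. Mark human neurons with the red channel off, then score their native tdTomato against a threshold matched to your live images. Avoid antibody amplification, which reveals cells you could never have outlined. Calculate the visible fraction f for each mouse, and see whether mature neurons are dimmer than DCX-positive ones.

If v is the response rate among red neurons and u is the rate among the rest, the overall rate is f × v + (1 − f) × u. Your dye also entered nonred cells, so you may recover u by aligning stained sections with the stacks. Until then, give the range obtained with u = 0 and u = 1, and label your result as applying to tdTomato-positive cells.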